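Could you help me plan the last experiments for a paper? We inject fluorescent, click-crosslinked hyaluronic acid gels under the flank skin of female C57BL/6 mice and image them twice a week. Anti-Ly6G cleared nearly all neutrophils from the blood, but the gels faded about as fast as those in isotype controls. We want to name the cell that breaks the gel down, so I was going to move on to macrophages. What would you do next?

Keep neutrophils on your list. Antibodies can almost empty the blood while a small number of cells keep entering the implant. Those cells still function and may supply all the oxidant needed. Degradation can therefore survive heavy depletion yet nearly stop when the oxidative burst is disabled. Put most of your effort into steps 3 and 4.

1. Divide each gel's fluorescence by its own early baseline. Record the time to 50% signal and the length of any initial plateau.

2. Count cells in explants on about day 1 and near the control half-life. Include intracellular Ly6G staining, since your antibody can mask the surface marker. Divide depleted counts by control counts, and treat even a small residual fraction as potentially sufficient. Do the same for macrophages if you try intraperitoneal clodronate, which can clear most blood monocytes while sparing cells in the gel.

3. Implant gels in gp91phox-deficient females and wild-type females of the same background. If phagocyte oxidants drive breakdown, expect the deficient mice to retain their gels for weeks after the controls have lost theirs.

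4. Irradiate another group, transplant stem cells, and implant gels before the neutrophils recover. Collect explants while the signal is flat and again as it starts falling, to see whether breakdown begins when neutrophils arrive.

5. Place oxidized alginate in irradiated and healthy mice. It degrades by hydrolysis, so its rate should be the same in both.

For now, write that depleting circulating neutrophils did not appreciably change degradation and that their role is unresolved. If the oxidase defect blocks breakdown and degradation resumes with neutrophil return, you can say the results support a key role for functional neutrophils.

This approach rests on limited evidence from one material at one site. Both interventions also affect other cells, including macrophages, so establishing specificity would take neutrophil-restricted deletion or rescue with normal neutrophils.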